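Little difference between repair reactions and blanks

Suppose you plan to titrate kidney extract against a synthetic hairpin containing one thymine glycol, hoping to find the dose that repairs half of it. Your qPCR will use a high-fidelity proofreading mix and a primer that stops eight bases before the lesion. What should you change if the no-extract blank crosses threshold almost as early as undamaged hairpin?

Replace both the primer and the mix. The new primer should span the thymine glycol, pair an A with it, and finish one nucleotide farther on. With non-proofreading Taq, this delays a damaged hairpin by up to nearly six cycles, or about 50-fold. Finishing before or opposite the lesion gives less separation, and a proofreading enzyme collapses the six cycles to about one.

Use a mix such as Power SYBR, 200 nM of each primer, and about 1 attomole to 1 femtomole of template. Anneal for ten cycles starting at 64 °C and falling 0.4 °C per cycle, then for thirty at 60 °C. Expect a blank near 1% of the undamaged signal. If it stays high, check the lesion's purity and make sure the undamaged complementary strand cannot amplify.

"Does anybody know why that one extra base matters?"

The explanation isn't settled. A misshapen terminal base pair that Taq extends poorly is one candidate, and weaker annealing is another. The delay occurs in the hairpin whichever is right, so make the changes and run your titration.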